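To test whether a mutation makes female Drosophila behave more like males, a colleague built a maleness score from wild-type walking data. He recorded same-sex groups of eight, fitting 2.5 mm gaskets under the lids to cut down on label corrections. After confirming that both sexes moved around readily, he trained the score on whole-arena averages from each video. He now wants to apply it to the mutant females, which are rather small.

The score could call small females masculine simply because they have more headroom. Low ceilings distort female locomotion more than male locomotion, probably through body size, and 2.5 mm has not been shown to be harmless. Seeing the flies walk does not settle it.

He should record every group at 3 mm and retrain, keeping edge and centre metrics separate because pooled values can mask height effects. The thin gaskets bought little: with one sex and genotype per video, averages largely survive identity swaps, as he can check by correcting a few recordings.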